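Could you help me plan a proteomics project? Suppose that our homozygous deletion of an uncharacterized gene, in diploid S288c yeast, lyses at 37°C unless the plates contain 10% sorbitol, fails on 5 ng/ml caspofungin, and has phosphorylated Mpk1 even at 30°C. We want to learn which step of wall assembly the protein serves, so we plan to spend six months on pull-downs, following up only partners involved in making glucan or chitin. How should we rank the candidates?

Measure the mutant's intracellular glycerol before restricting your search to wall proteins. Diploid S288c lacking RGC1 and RGC2 has all your phenotypes because impaired export through Fps1 traps glycerol. If your mutant does likewise, your filter could discard the partners that matter.

1. Assay unstressed log-phase cells grown in YPD, normalizing glycerol to A600. Include wild type, with fps1Δ as the positive control.
2. Wash cells grown at 30°C and resuspend them in water at an A600 near 0.7. Add Zymolyase 20T to 150 µg/ml and follow A600 beside wild type and no-enzyme controls. The rgc double mutant lyses more slowly than wild type, which reflects digestibility and doesn't demonstrate strength.
3. If glycerol is several-fold high, delete both GPD1 and GPD2, since neither deletion alone suppresses rgc lysis. Retest lysis, Mpk1 and caspofungin. Give a known wall mutant the same deletions, because it might also be rescued.

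If glycerol is high and rescue is specific to your mutant, rank glycerol-handling partners first. If glycerol is normal, prioritize wall and signaling proteins.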